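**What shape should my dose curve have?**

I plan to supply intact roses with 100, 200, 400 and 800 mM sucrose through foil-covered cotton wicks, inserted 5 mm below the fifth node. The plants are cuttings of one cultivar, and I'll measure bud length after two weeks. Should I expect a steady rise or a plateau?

**Best answer**

Your series changes the load on the delivery system along with the dose. When solutions travel through porous material, evaporation can strand solute along the way, and the richest ones are affected first.

This probably explains why rose wicks can accumulate sugar crystals at 300 mM or more despite being covered. Your top two treatments may fall short by an unknown amount. If the buds respond to sugar at all, you could see a plateau or decline and mistake it for saturation or inhibition.

Deliver 400 and 800 mM through the rachis of that node's leaf instead. Leave only the two lowest leaflets, plunge the cut tip directly into solution, keep it covered, and recut by 0.5 cm after a week. Wicks can stay for 100 and 200 mM. Since the wounds differ, give each route its own mannitol controls and plot the two separately.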